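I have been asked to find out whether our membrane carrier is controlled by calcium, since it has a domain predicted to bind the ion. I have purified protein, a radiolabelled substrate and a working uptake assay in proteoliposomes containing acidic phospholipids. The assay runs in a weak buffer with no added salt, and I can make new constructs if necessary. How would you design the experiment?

Most people would begin with EGTA in one tube and calcium in another. That changes your membranes too. Acidic headgroups left without counter-charge can make uptake vanish, and calcium then brings it back even for an unregulated protein. Vesicle destabilisation is the likely explanation, though you would need a leakage assay to establish it.

Instead, let magnesium support the lipids throughout:

1. Treat buffers with Chelex at 3 g/L before adding magnesium.
2. Incubate the protein for 30 minutes in 50 mM each of EGTA and EDTA. Desalt into 5 mM EGTA, omitting EDTA because it captures magnesium.
3. Reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂. Include magnesium in subsequent columns and washes.
4. Assay in 20 mM HEPES and 5 mM EGTA, with or without 6 mM CaCl₂. Set free Mg²⁺ to 1.5 mM in each and readjust to pH 7.4.
5. Repeat with the transport domain alone and a folded mutant whose calcium-coordinating residues are alanines.

Compare initial rates per mole of incorporated protein. Call it regulation only if the wild type alone responds.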